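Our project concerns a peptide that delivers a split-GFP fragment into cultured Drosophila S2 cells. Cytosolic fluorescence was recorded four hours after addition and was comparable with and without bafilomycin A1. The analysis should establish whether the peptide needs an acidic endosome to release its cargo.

We will provisionally conclude only that strong acidification appears unnecessary, because bafilomycin may leave enough acidity for release. Evidence for this is mixed and comes from other cells, so we will follow an endocytosed pH probe throughout delivery, calculating (drug − start)/(vehicle − start) as the residual response. We will also measure release in continuous ammonium chloride, using the lowest dose that flattens the probe signal and checking GFP performance. Claiming independence will require release under both treatments with verified neutralisation. A block by the base alone will remain suggestive, since it also disturbs trafficking.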